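A default setting favours whichever candidate happens to suit it. New RNA-making enzymes are often screened in the mildly alkaline buffer of an established enzyme. Some work best in mild acid, so they yield little RNA and are discarded unless the screen includes lower pH.

Likewise, mass spectrometrists identify peptides by smashing them at a standard collision energy. Certain highly charged peptides need about half that energy, probably because a loosely held proton eases breakage, and look weak until lower energies are tried. Both verdicts partly reflect the setting.

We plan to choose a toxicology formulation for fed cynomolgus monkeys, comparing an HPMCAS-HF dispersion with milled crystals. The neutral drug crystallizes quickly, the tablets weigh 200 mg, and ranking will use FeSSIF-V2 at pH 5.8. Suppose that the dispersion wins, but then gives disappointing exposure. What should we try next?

Unlike products are again ranked at one inherited value, and such rankings can reverse elsewhere. Here pH replaces collision energy, but the default may flatter. The fed monkey's intestine reportedly spans pH 5–6, and at its acidic end this polymer barely dissolves, probably letting drug crystallize inside.

Good release at 5.8 can hide that collapse, so retest both products at pH 5.0, 5.5, 5.8 and 6.0 for five hours. Examine the residues by X-ray diffraction. If the dispersion only reaches crystalline solubility at 5.0–5.5 and contains crystals, treat it as liable to give lower, much later exposure with food.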